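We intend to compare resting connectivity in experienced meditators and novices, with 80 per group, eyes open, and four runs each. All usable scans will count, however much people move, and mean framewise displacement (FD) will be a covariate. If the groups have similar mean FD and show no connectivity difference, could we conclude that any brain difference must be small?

That depends on a single average having dealt with an entire disturbance. Properties that the average ignores can add noise or push against a true effect, as well as create a false one.

Meditators might sway slowly while novices twitch, with equal overall displacement. Any resulting bias has an unknown direction, so even a precise null could conceal a real difference.

Motion has reproducible dimensions beyond mean FD, including spikiness, frequency balance and persistence. Measure these from each trace, average across runs, standardize, and take principal components. Compare the groups on features and components, then adjust for about five components. Test whether the features still predict residual connectivity, using partial least squares with permutations, and add components if they do. Because adjustment can remove real meditation-related variance too, base your conclusion on the confidence intervals from both the mean-only and fuller models.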